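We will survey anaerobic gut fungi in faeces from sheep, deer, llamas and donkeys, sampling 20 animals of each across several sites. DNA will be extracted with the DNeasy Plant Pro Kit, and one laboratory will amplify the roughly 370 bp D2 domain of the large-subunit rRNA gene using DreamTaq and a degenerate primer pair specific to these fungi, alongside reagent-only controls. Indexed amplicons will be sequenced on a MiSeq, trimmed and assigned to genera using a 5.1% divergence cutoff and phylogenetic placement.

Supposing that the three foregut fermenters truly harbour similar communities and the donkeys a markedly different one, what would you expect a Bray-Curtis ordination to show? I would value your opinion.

Bray-Curtis responds mainly to differences in the relative abundance of common genera, so the question is whether your workflow could erase a large difference in those, or invent one among the foregut fermenters.

Primer and platform bias is the most obvious candidate. Mismatches can make some genera amplify less efficiently, and read proportions will not equal biomass proportions. However, every sample passes through the same primers and laboratory, so similar communities will be distorted similarly. To hide the donkey difference, the method would have to miss nearly all the genera responsible for it. That is unlikely with degenerate, group-specific primers, and a roughly 370 bp amplicon with little length variation suits paired MiSeq reads well.

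Genus assignment could also blur the contrast if donkeys and foregut fermenters carried different species of the same genera. The difference would have to lie almost entirely below genus level, though, whereas equids commonly carry distinctive genera such as Khoyollomyces. Your cutoff, supported by phylogenetic placement, should preserve that kind of distinction.

On your supposition, I would expect the donkeys to form a separate group, most likely along the first axis, with sheep, deer and llamas overlapping substantially. Individual animals and sites will add scatter, and an occasional animal dominated by one genus may sit well away from its group. Calculated from relative abundances or equal read depths, donkey-to-foregut dissimilarities should clearly exceed those among the three foregut hosts. The pattern would be consistent with an effect of gut type, although donkeys alone cannot separate hindgut fermentation from other features of being a donkey.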